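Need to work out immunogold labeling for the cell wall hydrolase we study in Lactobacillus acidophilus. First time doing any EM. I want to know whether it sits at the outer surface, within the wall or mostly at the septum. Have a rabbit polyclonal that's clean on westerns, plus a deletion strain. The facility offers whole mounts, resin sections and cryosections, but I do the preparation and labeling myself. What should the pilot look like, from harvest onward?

I'd use Tokuyasu cryosections, which expose the surface, wall interior and septum while preserving epitopes well. Process wild type and deletion together.

1. Harvest at mid-log for plenty of septa, and rinse gently in PBS.
2. Fix in 2% formaldehyde and 0.2% glutaraldehyde in 0.1 M phosphate, pH 7.4, for two hours. Keep a second batch in 4% formaldehyde alone in case glutaraldehyde destroys the epitopes.
3. Embed in 12% gelatin, cut small cubes, infiltrate overnight in cold 2.3 M sucrose and freeze on pins. Get the facility's help cutting 70 nm sections.
4. Melt away the gelatin on PBS at 37°C, quench with 50 mM glycine and block with 1% BSA.
5. Apply antibody at 1:20, 1:100 and 1:500 for an hour, including a no-primary grid. Wash five times, then apply 10 nm protein A gold for 20 minutes. Never let the sections dry.
6. Wash, fix in 1% glutaraldehyde, rinse thoroughly in water because phosphate precipitates uranyl, and embed in methylcellulose/uranyl acetate.
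7. Count gold on about 50 cells per strain, comparing septal and lateral density per wall length.

Gold can sit 20 nm from its epitope, so add whole mounts to establish surface exposure, remembering that the S-layer can mask it. If the deletion labels, preadsorb the serum against those cells. LR White is the fallback if cryosectioning proves difficult.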